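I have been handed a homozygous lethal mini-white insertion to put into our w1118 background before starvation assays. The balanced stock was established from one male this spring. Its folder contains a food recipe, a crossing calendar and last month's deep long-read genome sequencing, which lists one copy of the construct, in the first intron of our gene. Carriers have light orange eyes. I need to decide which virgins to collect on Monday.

Could choosing by eye colour lose this allele? That happens when a stock hides another insertion, which recombines away in females and may give darker eyes than the intended one. I would then have to breed and genotype each shade separately.

Here, though, the genome sequence shows a single copy in the right gene. There is no second marker to follow by mistake, so pigment identifies my carriers. I will collect pigmented virgins, cross them to w1118 males each generation as usual, and use white-eyed siblings as assay controls.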